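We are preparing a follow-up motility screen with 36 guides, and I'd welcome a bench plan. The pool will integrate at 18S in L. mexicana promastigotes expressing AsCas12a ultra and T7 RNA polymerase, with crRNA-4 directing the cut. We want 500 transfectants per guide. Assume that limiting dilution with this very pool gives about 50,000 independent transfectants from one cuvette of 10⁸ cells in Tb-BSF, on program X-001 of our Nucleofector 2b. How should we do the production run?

Stay with Tb-BSF and use one cuvette.

The time to change is when a library needs more founders than routine transfections can reasonably provide. Thousands of guides at your coverage would mean millions of transfectants, and I would then send you to the Lonza Basic Parasite kit protocol, which is about 20-fold more efficient in this line. You need only 36 × 500 = 18,000. Your figure of 50,000 comes from the same pool under the same conditions, and it works out to nearly 1,400 per guide. A higher rate would solve no problem that you have.

For the production run, reproduce the conditions behind that figure.

1. Prepare the same linear donor pool, leaving its homology arms as they are. Cas12a cutting makes longer ones unnecessary.
2. Keep the T7-driven crRNA-4 template, and use the same amounts of both DNAs as for the yield measurement. The choice of cutting guide matters enormously, so don't swap it.
3. Harvest 10⁸ cells and combine them with the DNA in Tb-BSF, at the usual 250 µL in your normal cuvette.
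4. Pulse with X-001 and move the cells into recovery medium.
5. Take a small sample immediately for limiting dilution under selection, so that you have a founder count for this batch. The transfected fraction is −ln(share of wells left empty) divided by the cells put in each well. At 2,000 cells per well, about 37% empty would correspond to 0.05%, or 50,000 founders. Anything from 0.018% upward meets your goal.
6. Select the rest of the culture in bulk, and carry well over 18,000 selected cells through every passage.
7. Collect the starting sample for guide sequencing, as you would for any pooled comparison.

That leaves you with nearly three times the coverage you asked for, so make up your usual buffer and go ahead.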